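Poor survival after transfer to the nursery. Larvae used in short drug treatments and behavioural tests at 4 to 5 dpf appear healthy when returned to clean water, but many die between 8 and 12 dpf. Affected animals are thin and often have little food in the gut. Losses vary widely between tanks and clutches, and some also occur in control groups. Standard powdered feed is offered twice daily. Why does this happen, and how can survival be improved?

The likeliest cause is starvation from failure to start feeding. The yolk is largely gone by 7 dpf, so larvae that never eat properly look healthy at transfer and die at 8 to 12 dpf. Losses in controls point mainly to rearing conditions.

Address these in order:

1. The food is hard to catch or swallow. Powder can be too coarse and soon sinks or washes out. From 5 dpf, provide live rotifers or paramecia, enough that some remain between feeds, and add newly hatched brine shrimp from about 10 dpf. If powder is the only option, give a grade under 100 µm in three or four small meals daily.
2. The swim bladder has not inflated. Inflation occurs around the time of testing, and sedated or weakened larvae may not reach the surface to gulp air. Check before transfer, and give affected larvae another day in shallow water.
3. Tank conditions vary. Strong flow removes food, while leftovers foul still water. Start with 20 to 50 larvae per litre, 3 to 5 cm deep, at 28 °C with no flow. Remove debris, replace a third to half of the water daily, check ammonia, and begin a slow drip around 10 dpf. Marine rotifers last longer at 2 to 5 ppt salinity.
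4. Drug effects persist. If treated groups do worse than vehicle controls, rinse more thoroughly into fresh dishes and reduce the dose or duration.

The quickest check is to examine ten larvae per tank 30 to 60 minutes after feeding at 6 or 7 dpf. Nearly all should have food in the gut. Empty guts in normal swimmers suggest a food problem, larvae lying on the bottom suggest uninflated swim bladders or sedation, and deaths despite full guts suggest water quality or infection.

To confirm, split one clutch between powder alone and live food in replicate tanks, including untested siblings, and count survivors at 14 dpf. Above 80% is a reasonable target. If well-fed larvae in clean water still die, request a health screen and try different parents.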